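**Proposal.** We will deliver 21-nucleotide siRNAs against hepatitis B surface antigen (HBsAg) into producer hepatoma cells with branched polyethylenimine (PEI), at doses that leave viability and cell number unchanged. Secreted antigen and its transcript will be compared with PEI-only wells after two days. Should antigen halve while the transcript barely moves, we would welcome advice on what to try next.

**Review.** Most readers would suspect dying cells, but your choice of doses excludes that.

My concern is that the reference wells lack the assembled particle altogether. An incomplete reference lets the effects of the delivery system pass for those of its payload. Fruit flies carrying an empty genetic driver can, for unknown reasons, prefer the light used to activate neurons, so neutral neurons look attractive unless those flies set the baseline. Your equivalent of the empty driver is a complex that targets nothing. Without it, you could spend months optimizing an inactive sequence.

Short unmodified DNA in branched PEI can reduce secreted HBsAg by 50–60% regardless of targeting, leaving viral RNA, viability and e antigen intact. Neither component alone does so, nor does PEI with plasmid. Whether siRNA behaves similarly is untested, so check before redesigning. Titrate a non-targeting duplex of identical length and chemistry beside your candidates, at the same PEI-to-RNA ratio. Then repeat with another carrier, verifying uptake by fluorescence. If the complex is responsible, the control should lower HBsAg only with PEI.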